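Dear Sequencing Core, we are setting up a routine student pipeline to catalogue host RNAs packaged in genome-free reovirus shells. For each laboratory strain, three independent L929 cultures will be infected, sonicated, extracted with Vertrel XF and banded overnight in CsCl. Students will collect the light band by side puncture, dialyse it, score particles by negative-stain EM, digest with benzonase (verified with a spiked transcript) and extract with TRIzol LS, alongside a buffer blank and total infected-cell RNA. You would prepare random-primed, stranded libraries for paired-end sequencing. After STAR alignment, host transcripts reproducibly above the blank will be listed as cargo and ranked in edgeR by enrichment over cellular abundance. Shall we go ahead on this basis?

It helps to ask why CsCl gives clean reovirus in the first place. Full virions carry enough RNA to band at roughly 1.36 g/mL, away from most cellular protein, and their genome dominates the extracted RNA. Empty shells have neither advantage. They band at roughly 1.30, where protein-rich host assemblies with a little RNA can also settle, and they contain so little RNA that trace contaminants could supply most of our library.

Would the cleanup remove those contaminants? Vertrel strips most membranes, and free RNA and intact ribosomes are much denser, so those are lesser worries. Benzonase removes exposed RNA, but a naked spike only shows that the enzyme works. RNA sheltered in host particles or protein aggregates could survive just as cargo would. Negative-stain EM can confirm that most particles are empty shells, but it cannot tell us which particles hold the RNA.

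The buffer blank contains no cellular material, so any such contaminant would exceed it reproducibly. Ranking against total cellular RNA could then put it near the top, because selective copurification looks just like selective packaging.

We might also worry that real cargo would move shells out of the light band, but a few kilobases is small beside the full genome and should barely shift them. A few stray full virions would mainly cost us reads.

I would add two controls before making this routine. First, we take mock-infected cells through the whole procedure, collect the same density even if no band is visible, and use that as the background. Second, since infection may create contaminants that the mock lacks, we check in a pilot that leading candidates follow the shells through capsid-antibody capture, against an irrelevant antibody, and remain nuclease-resistant. I cannot say how large the background will be, but I am confident the buffer blank alone cannot justify calling these transcripts cargo.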